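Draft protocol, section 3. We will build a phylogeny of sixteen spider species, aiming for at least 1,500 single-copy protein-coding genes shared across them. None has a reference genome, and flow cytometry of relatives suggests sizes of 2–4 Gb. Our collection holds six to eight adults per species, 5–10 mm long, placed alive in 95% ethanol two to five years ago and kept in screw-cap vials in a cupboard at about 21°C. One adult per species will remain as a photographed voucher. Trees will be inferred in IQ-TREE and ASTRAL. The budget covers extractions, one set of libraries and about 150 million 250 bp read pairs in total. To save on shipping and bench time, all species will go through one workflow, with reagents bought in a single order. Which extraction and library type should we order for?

Ethanol specimens suggest DNA, so let us first see whether we can afford shotgun libraries. We have 75 Gb in total, or about 4.7 Gb per species. That covers these genomes only 1.2 to 2.3 times, far too thinly to assemble 1,500 shared genes without references.

Target capture would solve the depth problem and tolerate fragmented DNA. However, standard spider ultraconserved element sets target roughly one to two thousand loci, and we would expect to fall short after removing missing loci, noncoding loci and multiple hits to one gene. Custom exon baits could work, but our budget lists neither baits nor capture reactions.

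RNA would concentrate our roughly nine million pairs per species on expressed genes, regardless of genome size. Must we dismiss it after years in a cupboard? These small animals went alive into strong ethanol, which dehydrates tissue and suppresses the nucleases and hydrolysis that destroy RNA. We should expect fragmentation, but that need not prevent assembly from short reads. We also have five to seven spare adults per species, so we can afford destructive extraction and a test. Whether enough RNA survives remains the real risk.

Fragmentation does affect the library choice. Poly(A) selection would risk recovering mainly 3′ ends, whereas random priming can recover whole coding regions from overlapping pieces. We would then need to remove ribosomal RNA by a method that works on spiders, since mammalian probes may perform poorly.

We should order for TRIzol total RNA extraction with DNase treatment, followed by random-primed RNA-seq libraries with spider-compatible ribosomal depletion and little or no added fragmentation. Before placing that single order, we should extract a few of the oldest spare specimens and confirm adequate yield, with a substantial fraction above 200 nucleotides. I am confident DNA skimming would fall short, and moderately confident this route will reach 1,500 genes.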